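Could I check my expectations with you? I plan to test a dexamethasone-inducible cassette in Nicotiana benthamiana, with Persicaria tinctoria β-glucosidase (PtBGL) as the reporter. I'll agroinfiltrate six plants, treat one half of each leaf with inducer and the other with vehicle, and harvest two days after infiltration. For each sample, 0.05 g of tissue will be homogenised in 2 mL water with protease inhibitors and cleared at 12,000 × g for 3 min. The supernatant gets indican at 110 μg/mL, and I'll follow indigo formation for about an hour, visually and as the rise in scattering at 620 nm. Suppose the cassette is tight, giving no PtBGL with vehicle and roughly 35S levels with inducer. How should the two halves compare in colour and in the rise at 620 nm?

Indican is colourless until a β-glucosidase removes its glucose. The released indoxyl then oxidises in air and dimerises to insoluble indigo, which gives both the blue colour and the signal at 620 nm.

N. benthamiana has β-glucosidases of its own, so could they turn the vehicle sample blue? They would need substantial activity on indican, since you're diluting the tissue roughly fortyfold, offering only about 0.4 mM substrate and watching for an hour. This isn't an indigo plant, and I'd expect any incidental activity to be tiny beside a strongly expressed enzyme whose natural substrate is indican. Both halves of the leaf also share that background, so it can't create a difference between them.

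The induced extracts should therefore turn visibly blue within the hour, with a clear rise at 620 nm that may level off as indican is used up. The vehicle extracts should keep their pale yellow-green colour and stay close to their starting reading. I'd expect that contrast in all six plants, with its size varying with infiltration efficiency.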